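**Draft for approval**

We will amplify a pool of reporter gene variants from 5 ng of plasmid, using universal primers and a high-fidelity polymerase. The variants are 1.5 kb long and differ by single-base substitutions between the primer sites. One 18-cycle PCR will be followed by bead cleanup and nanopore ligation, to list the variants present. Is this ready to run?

**Comments**

Copying a mixture in one tube raises the question of whether faster members will crowd out slower ones. For length to drive that, lengths must differ. They do among proviruses of 0.7–10 kb, although four purified ten-cycle rounds preserve that range much better than multiplying guessed efficiencies implies.

Substitutions leave every variant here the same size. There is no length advantage to estimate or to manage, so amplify as drafted, but accept only variants well above the error background of a single-sequence control, since nanopore errors can mimic substitutions.

1. Run the single 18-cycle PCR with the usual extension time for 1.5 kb.
2. Clean with beads and confirm the expected band.
3. Quantify the product and ligate, allowing about 1 fmol per ng.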